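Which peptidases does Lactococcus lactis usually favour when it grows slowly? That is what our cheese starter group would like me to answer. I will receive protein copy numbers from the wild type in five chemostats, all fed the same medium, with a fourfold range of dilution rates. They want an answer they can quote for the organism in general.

I'm tempted to list the negative slopes and stop. Yet in E. coli and B. subtilis, a protein that falls in one dataset often looks different in another, and may even rise. Whether Lactococcus shares that problem isn't established, so I should look.

I'll find independent steady-state proteomes spanning many conditions, fit ln(copy fraction) against growth rate in each, and line up the peptidase slopes. The group will get every slope, with any consensus identified as their weighted average. I'll name the peptidases that agree and mark one-dataset findings as unconfirmed.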